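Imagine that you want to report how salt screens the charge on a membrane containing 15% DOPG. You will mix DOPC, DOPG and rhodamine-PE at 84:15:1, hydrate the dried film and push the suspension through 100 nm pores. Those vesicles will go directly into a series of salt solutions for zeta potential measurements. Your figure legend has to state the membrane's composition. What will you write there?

A vesicle's composition depends on which lipids survive its preparation. If you fused this mix in droplets in fluorinated oil, then released and pelleted it, you would keep DOPC and dye about a third as well as DOPG, and you would need to measure the finished ratio.

But look at how we are making these. We only hydrate and extrude at 100 nm, and that leaves this mixture with no detectable shift. So weigh out the ratio you want, run your salt series, and write 84:15:1 in the legend.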